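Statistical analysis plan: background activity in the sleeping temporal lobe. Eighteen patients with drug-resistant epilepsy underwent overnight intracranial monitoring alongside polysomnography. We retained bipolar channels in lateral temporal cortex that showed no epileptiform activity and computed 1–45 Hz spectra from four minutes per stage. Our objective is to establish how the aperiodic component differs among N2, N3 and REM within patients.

Our primary outcome will be each patient's median knee frequency, k^(1/χ), estimated from log10 P = b − log10(k + f^χ) with oscillatory peaks. Corrected paired tests will assess whether it is lower in N3 than in N2 and REM.

We anticipate practically no stage difference in χ. We adopt neither the broadband nor the 30–45 Hz slope ordering, since a shifting bend alters slopes even at constant χ. As prior evidence is limited, χ will undergo equivalence testing with a margin fixed before fitting. A falling knee with stable χ will be reported as a knee shift, without inferring altered excitation-inhibition balance.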